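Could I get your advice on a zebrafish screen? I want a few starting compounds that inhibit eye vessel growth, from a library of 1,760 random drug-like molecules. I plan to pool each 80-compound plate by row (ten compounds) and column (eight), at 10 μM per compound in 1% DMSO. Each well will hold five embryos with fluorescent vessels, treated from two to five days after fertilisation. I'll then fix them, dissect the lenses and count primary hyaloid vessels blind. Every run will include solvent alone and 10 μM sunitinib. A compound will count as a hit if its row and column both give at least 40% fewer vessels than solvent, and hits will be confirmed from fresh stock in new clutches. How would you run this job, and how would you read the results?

Let's start with the workload. We have 22 plates with 18 pools each, giving 396 wells and 1,980 embryos before controls, against 8,800 embryos for testing singly.

Could a poolmate hide an inhibitor? It would need to block its uptake or oppose its action strongly enough to pull the reduction below 40%. That should be uncommon among random molecules at 10 μM. Masking in either pool would lose a hit, but we only want a few starting points, so occasional misses are affordable.

We also have 80 to 100 μM total compound, so some pools will probably be toxic. We score dead or grossly malformed embryos as unreadable, and would only reconsider the dose if the first plates lost many pools.

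So we run it as planned, topping column pools up to 1% DMSO and accepting runs where solvent embryos are healthy and sunitinib clearly reduces counts. One positive row and column identify one candidate, while two of each give four intersections to test singly. A lone positive pool isn't a hit. We should expect mostly negative pools and a short candidate list. Those that confirm from fresh stock, with dose-dependent inhibition in otherwise normally developed eyes, are our starting compounds.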